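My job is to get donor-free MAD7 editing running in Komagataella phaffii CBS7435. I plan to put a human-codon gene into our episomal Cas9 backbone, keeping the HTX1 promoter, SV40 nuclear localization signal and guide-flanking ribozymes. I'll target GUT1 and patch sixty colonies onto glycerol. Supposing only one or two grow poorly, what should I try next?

Everything I'm keeping was proven with a different enzyme. A part's good record belongs to the assembly it was tested in, so a poor result can come from the very piece nobody thinks to change. For me, that piece is the localization signal. I could cycle through guides and abandon MAD7 without ever giving it a fair test.

MAD7 with SV40 usually edits very little in this yeast, whereas the host's Set7 signal generally does far better. Nobody knows why. I'll replace SV40 with Set7 at the C terminus and hold the guide constant. Because human codon versions differ roughly fourfold even with Set7, I'll also copy a coding sequence validated with that signal, or compare several if I can't obtain one. Then I'll rescore sixty colonies per construct and sequence a few poor growers.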